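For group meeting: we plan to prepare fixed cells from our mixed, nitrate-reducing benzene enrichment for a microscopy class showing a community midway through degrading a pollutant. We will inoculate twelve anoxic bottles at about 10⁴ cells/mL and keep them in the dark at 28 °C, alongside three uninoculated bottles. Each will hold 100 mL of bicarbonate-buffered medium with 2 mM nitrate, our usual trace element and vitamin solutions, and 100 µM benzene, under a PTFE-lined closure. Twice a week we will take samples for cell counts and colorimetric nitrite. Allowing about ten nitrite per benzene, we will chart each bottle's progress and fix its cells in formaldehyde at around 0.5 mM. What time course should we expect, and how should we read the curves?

If ten nitrite appear per benzene, 100 µM benzene gives about 1 mM nitrite, so 0.5 mM looks like halfway and 2 mM nitrate is enough. From only 10⁴ cells/mL, of which perhaps a small fraction attack benzene, we would expect a lag of weeks, possibly months, with bottles taking off at different times. Following each separately handles that, and twice-weekly sampling should catch such slow growth. Abiotic nitrite formation is unlikely and would show in the uninoculated bottles.

But for 0.5 mM to mean halfway, the electrons must come from benzene, and nothing we measure establishes that. Making that much nitrite takes only about 8 mg/L of oxygen demand, or several milligrams of organic matter per litre. A lean vitamin mix would fall short, but a rich one, a degradable chelator in the trace elements or a trace of solvent could supply much of it. Our mixed community probably includes heterotrophs that would use these well before the benzene degraders get going. Counts and nitrite would then rise together convincingly, the uninoculated bottles would stay flat, and we could fix cells that had never touched the pollutant. We cannot say how large this contribution is without the recipes.

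The error could also run the other way. If some members reduce nitrite further, a bottle could exhaust its benzene without ever reaching our threshold. An early rise and plateau would therefore hint at growth on the additives, and a later rise at benzene use, but shape alone cannot settle it.

We will keep the twelve bottles, add three inoculated ones without benzene to reveal the background, and measure benzene by headspace GC, monthly at first and at every sampling once nitrite exceeds that background. We will fix each bottle when about half its benzene has gone relative to the uninoculated bottles, whatever its nitrite reads.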